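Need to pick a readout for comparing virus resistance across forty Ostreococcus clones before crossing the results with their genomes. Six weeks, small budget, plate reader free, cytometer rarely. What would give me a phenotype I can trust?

Use chlorophyll fluorescence curves across a virus dilution series, paired with spot tests in soft agarose. The curves give you a quantitative phenotype, but Ostreococcus that looks resistant in liquid can still clear on plates, and occasionally the reverse, so either alone could misclassify clones.

Acclimate the clones together and start them in exponential growth at about 10^6 cells per ml, using one cytometer session to calibrate fluorescence. In 200 µl wells, test no virus and roughly 0.01, 0.1 and 1 infectious units per cell, in triplicate, to expose partial resistance. Use one lysate throughout, titred by endpoint dilution and kept dark at 4 °C. Randomise positions, fill the edge wells with water and put a susceptible reference on every plate, which makes about ten plates per run.

Read daily for about fifteen days, since lysis can be slow, at about 440 nm excitation and 680 nm emission. Take the infected to control ratio of area under the curve as your trait, and score later regrowth separately, because susceptible Ostreococcus readily gives rise to resistant cells.

Embed the same starters in 0.15% agarose, spot 3 µl of lysate in duplicate and score clearing after seven days. Analyse the two formats as separate traits.

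Spend two weeks on acclimation and a pilot, three on overlapping independent runs and the last on disagreements, spotting dilutions to see whether discrete plaques confirm replication. Use any remaining cytometer time to look for virus production in resistant clones.

Freeze DNA pellets from the cultures you actually test, since resistance and the outlier chromosome 19 can change during culturing.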